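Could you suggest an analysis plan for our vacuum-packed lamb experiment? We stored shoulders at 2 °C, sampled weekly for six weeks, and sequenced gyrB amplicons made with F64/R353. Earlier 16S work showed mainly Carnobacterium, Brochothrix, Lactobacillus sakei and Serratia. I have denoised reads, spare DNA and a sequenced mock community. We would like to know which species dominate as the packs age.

In Firmicutes, these primers also amplify the paralogue parE, which is often the main product. It supplies roughly 70–95% of Carnobacterium reads and 80% of Brochothrix reads, but only 30% for L. sakei and none for Serratia. Counting gyrB alone would cut the first two severalfold and could give you the wrong dominant species.

1. Extract both genes from several genomes per expected species, trim them to the amplicon, and label them by gene and species.
2. Assign variants against both together, setting cutoffs from distances within and between species. A 98% cutoff can reject true members.
3. Calculate abundance as (a species' gyrB + parE reads) / (all gyrB and parE reads in the sample). Do not halve anything.
4. Check that each species' parE fraction stays fairly steady across packs. Large swings suggest low counts or misassignment.
5. Compare the results with your mock and with 16S on a few extracts, since validation is limited.

Report the proportions as semiquantitative. Brochothrix can remain badly underrepresented even after summing.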